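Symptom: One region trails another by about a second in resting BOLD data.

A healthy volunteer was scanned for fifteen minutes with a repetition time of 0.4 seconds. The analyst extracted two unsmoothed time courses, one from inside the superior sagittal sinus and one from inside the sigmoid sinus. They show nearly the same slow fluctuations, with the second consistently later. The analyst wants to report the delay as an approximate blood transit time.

A hasty diagnosis would blame local response timing and throw away a reasonable transport measurement.

That diagnosis belongs to comparisons between cortical regions. There, arterial arrival differs by only about half a second, whereas local hemodynamic responses differ by seconds. A synchronous trigger can then resemble a traveling wave, and similar delays appear within network signals, so removing the global signal is no cure. Labs disagree about how widely this holds, and anyone comparing cortical regions should check their resting lag map against one from synchronous stimulation.

Here, both regions lie inside venous sinuses, one downstream of the other. Neither contains a bed of arterioles and capillaries responding at its own pace. Oxygenation changes are carried between them by flowing blood, so the ordinary reading applies.

1. Overlay both masks on the anatomical image and confirm that they stay inside the vessels throughout the motion-corrected run.
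2. Filter both time courses to 0.01–0.1 Hz with the same filter, and upsample to about 0.2 seconds. Make sure that slice timing has been accounted for.
3. Find the shift τ, within about ±6 seconds, that maximizes corr[sigmoid(t+τ), sagittal(t)]. A positive value means that the sigmoid signal comes later.
4. Require a peak correlation above about 0.3, and check that cutoff against an autocorrelation-adjusted null for a fifteen-minute scan. Slow signals can correlate by chance.
5. Repeat the estimate in each half of the run. Confirm that the values are similar and that their sign matches the direction of drainage.
6. Report τ as the approximate venous transit delay between the two sites, noting that tributaries add blood along the way.

No stimulation run or correction for cortical response timing is needed for this result.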